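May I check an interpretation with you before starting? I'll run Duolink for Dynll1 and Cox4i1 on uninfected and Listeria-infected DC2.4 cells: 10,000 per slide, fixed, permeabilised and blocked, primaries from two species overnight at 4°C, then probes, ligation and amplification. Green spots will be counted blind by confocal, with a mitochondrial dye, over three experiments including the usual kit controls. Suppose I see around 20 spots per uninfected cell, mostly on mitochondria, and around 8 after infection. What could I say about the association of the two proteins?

A Duolink spot forms when two antibody-bound targets lie within roughly 40 nm, so it reports proximity without establishing direct binding. Antibody background or chance encounters could contribute, particularly because Cox4i1 is abundant. Clean kit controls exclude probe background, although they do not establish primary antibody specificity. With validated antibodies, a constant background would tend to understate the proportional decline.

Infection could also reduce the amount of either protein or of mitochondria. Explaining the whole change this way would require a loss of roughly 60%. Listeria can fragment mitochondria, but fragmentation does not itself remove their proteins, and such a large loss is unlikely in intact cells during a short infection. The mitochondrial images and a blot for both proteins would help check this, particularly at later times. Counting spots over the whole cell avoids dependence on dye uptake, which may fall with membrane potential.

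The result would support the interpretation that Dynll1 and Cox4i1 lie close together, mainly at mitochondria, in uninfected DC2.4 cells, and that infection reduces this association signal by about 60%. That is consistent with dissociation of a complex containing both, although it does not prove direct contact or measure the fraction of either protein bound.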